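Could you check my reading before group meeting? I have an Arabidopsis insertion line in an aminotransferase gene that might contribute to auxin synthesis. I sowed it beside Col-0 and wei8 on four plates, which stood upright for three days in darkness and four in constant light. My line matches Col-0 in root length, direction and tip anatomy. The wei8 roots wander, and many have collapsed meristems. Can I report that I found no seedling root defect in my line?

Your wei8 roots lost their direction and their meristems on the very plates where your line stayed healthy. A normal root is doubtful evidence when seedlings have grown under forgiving conditions, such as flat plates in uninterrupted light, where even wei8 can pass for wild type. Your upright plates and dark-to-light shift already bring out weak auxin shortage, and the control shows that they worked. Go ahead and report no detectable root defect, showing all three genotypes and stating the orientation and lighting. Limit the conclusion to seedling roots under these conditions.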